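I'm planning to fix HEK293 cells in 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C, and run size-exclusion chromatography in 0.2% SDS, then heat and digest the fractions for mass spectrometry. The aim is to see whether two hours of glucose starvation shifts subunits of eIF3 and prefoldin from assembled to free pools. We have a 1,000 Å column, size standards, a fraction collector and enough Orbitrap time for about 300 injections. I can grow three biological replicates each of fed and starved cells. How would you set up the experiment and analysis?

The main interpretive risk is that SDS releases any subunit that escaped crosslinking, so a monomer peak contains both free protein and protein that was assembled in the cell. That rules out absolute occupancies, but your question is comparative. With identical, strong fixation, I would expect each subunit's capture efficiency to be similar in both conditions, although a conformational change could alter it. Glucose in the fed medium should not compete appreciably with roughly 2 M formaldehyde.

Crosslink reversal during extraction is unlikely to matter much at 37 °C, since you reserve strong heating for the collected fractions. Resolution also looks adequate. Assembled eIF3, at about 800 kDa, should separate from even its largest subunit. Prefoldin is less certain because its roughly 100 kDa hexamer and small subunits will elute later, but SDS expands both, and your standards will show the separation available.

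Starvation could also move eIF3 off ribosomes without dismantling it. That would shift material from the void region towards the intact complex, which you can distinguish from a growing monomer peak because you are collecting whole profiles.

I would go ahead as planned. Grow three fed and starved pairs, changing the medium on both at time zero, fix on the plate, and load equal protein in alternating condition order. Collect 44 fractions from the void through the smallest monomers, then heat, remove SDS and digest. Those 264 injections leave 36 for unfractionated inputs, routine quality checks and repeats. For each subunit, calculate the monomer region's share of its total label-free signal, using the same boundaries throughout, and compare logit-transformed shares within pairs with a moderated test and false discovery correction. Plot the replicate profiles, and read a reproducible monomer gain with a matching assembled loss, at stable total signal, as a relative shift towards the free pool.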